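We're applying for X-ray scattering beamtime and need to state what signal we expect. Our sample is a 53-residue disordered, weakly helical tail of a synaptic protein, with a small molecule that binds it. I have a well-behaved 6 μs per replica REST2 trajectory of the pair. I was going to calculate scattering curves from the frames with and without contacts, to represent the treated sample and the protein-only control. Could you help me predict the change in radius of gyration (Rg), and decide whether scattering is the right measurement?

Contact-free frames from a simulation containing ligand do not necessarily represent the protein alone. They can be roughly 1 Å more expanded, even in a run that seems converged, so your proposal could promise a contraction that comes entirely from the control curve. How general this offset is remains uncertain, and you should establish it for your tail before requesting beamtime.

1. Simulate the protein-only (apo) control directly. Reuse the force field, box and temperature ladder, and run for a comparable time. Calculate your control curve from its unscaled replica.

2. Split the unscaled replica of your existing run, assigning frames with any protein–ligand heavy-atom pair within about 6 Å to the bound set.

3. Obtain ΔRg = Rg(bound) − Rg(apo) as your estimate for fully bound protein. Use all frames minus apo for the net change at the simulated concentration, which may differ from your sample's. For each difference, square the two blocking errors, add them and take the root. If the difference falls within that error, you have no predicted size change to promise.

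4. Check the contact-free mean against apo, and disclose any mismatch. Should it approach the gap between your original two sets, drop that gap from the case for beamtime. Fresh independent runs can test whether it recurs.

5. Score each frame's helicity with Sα = Σ(1 − x⁸)/(1 − x¹²), where the sum covers six-residue windows and x is RMSD from an ideal helix divided by 0.8 Å. Build apo and bound surfaces of F = −RT ln P(Rg, Sα).

6. Count compact helical frames in both ensembles, setting the helicity boundary just above the main apo minimum and the size boundary around the compact basin. Confirm that any population difference exceeds its error and withstands moving both boundaries.

A clear size change against apo supports the scattering proposal, provided the instrument can resolve it. If compact helices gain population at constant mean size, measuring Rg alone would miss the effect, and NMR chemical shifts or circular dichroism would test it better. Either expectation rests on one force field until you measure it.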